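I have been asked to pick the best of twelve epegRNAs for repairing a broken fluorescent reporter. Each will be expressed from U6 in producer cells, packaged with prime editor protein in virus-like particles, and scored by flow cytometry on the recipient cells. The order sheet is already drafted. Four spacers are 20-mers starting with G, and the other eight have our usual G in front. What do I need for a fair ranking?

A ranking from this sheet could discard good targets just because their spacers are 21 nucleotides long. Particles supply one brief dose of editor, and an overhanging G, probably by weakening guide loading, can cut editing roughly three- to fivefold at some sites. I will order those eight as native 20-mers, even where they start with T, plus versions with G replacing base one. I must also check that the vector adds no G. The evidence covers few targets, so I will compare both against the drafted designs at matched, subsaturating particle doses.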